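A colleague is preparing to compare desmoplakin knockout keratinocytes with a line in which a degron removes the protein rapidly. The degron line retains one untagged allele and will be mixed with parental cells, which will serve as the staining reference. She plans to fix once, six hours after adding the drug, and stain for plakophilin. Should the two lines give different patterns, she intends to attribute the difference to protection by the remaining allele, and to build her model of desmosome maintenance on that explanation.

The two lines differ in the speed of loss as well as in the remaining allele, so a staining difference cannot simply be credited to protection. In fly wings, abruptly trapping tagged Dishevelled drives Prickle off junctions with untagged protein still present, and also in untargeted distal cells. Null clones lack this release. My own hunch is that sudden loss shakes apart complexes held together by many contacts, and I would want that possibility tested for desmosomes.

Six hours could also be too late, given that Prickle is back on membranes an hour after Dishevelled cleavage. She should fix when the tagged desmoplakin has just cleared and again an hour later, staining plakophilin, plakoglobin and a desmoglein. Untreated, drug-only and ligase-without-target cultures belong alongside. Cytoplasmic signal should be measured in equal circles away from membranes, within patches and stepwise outward on each side, then averaged by position per culture.

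If partners move despite the untagged allele, she should discard the protection explanation. If parental neighbors change, she should recalculate against separate cultures before building the model.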